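Two bacterial films give equally purple extracts, and a hasty reader declares them equally stained. Yet the ethanol used to dissolve the stain can leave more behind in one film, possibly because its cells attach more densely. A second extraction, with acetic acid, can uncover the difference.

Marine biologists can misread a filter in a similar way. They collect microbes on a fine membrane and describe the community from the catch, although many of the smallest cells have gone through with the water.

In both cases, a separation puts some of the target where nobody measures it.

**Exercise.**

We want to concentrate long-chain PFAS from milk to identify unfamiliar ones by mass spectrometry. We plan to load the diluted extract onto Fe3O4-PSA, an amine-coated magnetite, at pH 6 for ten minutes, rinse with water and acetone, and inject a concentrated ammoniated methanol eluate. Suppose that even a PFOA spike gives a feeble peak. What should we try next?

**Solution.** Only one of several fractions reaches the instrument. The PFAS could still be bound, like the stain, or could have left in a discarded liquid, like the cells. The first possibility calls for stronger elution and the second for collecting the waste, and analogy cannot choose between them.

A fact about these particles can. Plain acetone elutes long-chain PFAS from them without any base, probably because retention is partly hydrophobic. They should not be treated like a weak anion-exchange cartridge, which tolerates an organic wash. The basic eluate probably holds only a remainder, so extra ammonia is unlikely to help, and unfamiliar compounds could be wrongly declared absent.

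Try the acetone next. Defat the extract before loading, then sonicate the loaded particles in 2 mL of acetone for 30 seconds. Evaporate nearly to dryness, redissolve in 200 µL of methanol, and submit it in a fluoropolymer-free vial.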